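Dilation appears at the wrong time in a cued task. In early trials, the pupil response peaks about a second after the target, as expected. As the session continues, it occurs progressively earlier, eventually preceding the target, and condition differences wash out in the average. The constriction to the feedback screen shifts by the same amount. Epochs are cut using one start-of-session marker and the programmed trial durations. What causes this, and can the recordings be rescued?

Your epochs are almost certainly drifting out of alignment with the recording, and the data can very likely be rescued. With only one marker, small timing errors accumulate across trials. Learning could bring dilation forward, but it wouldn't move the feedback constriction by the same amount.

The direction is informative: responses appearing earlier mean your cuts fall progressively too late. Either trials were shorter than you assumed, perhaps because a response ended a screen early, or the recording has lost time through pauses, dropped samples or deleted blink rows. Assuming too high a sampling rate does the same thing. Ordinary screen loading delays would shift responses later, and clock drift is usually far too small.

To tell these apart, plot the feedback constriction's apparent latency against trial number. A straight line suggests a fixed duration or sampling rate error, while steps suggest gaps. Drift that tracks cumulative response times points to screens ending on the keypress. Also compare the sample count with the elapsed time in the raw timestamps.

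The best repair is to rebuild event times from the task log, using actual onsets or reconstructing them from response times, and cut the untouched recording by timestamp. If the logs are inadequate, use the feedback constriction as your clock. Detect its onset on each trial, fit the drift for each participant with conditions pooled, and work back to the target using that trial's intervals. Constriction begins roughly 250 ms after the screen changes, and the first few trials will give you each person's value.

Then redo the baselines and artefact rejection, and confirm that trial labels still match. The target response should now peak at about one second in the first and last thirds of the session, which is an independent check if you aligned on feedback. Drop any stretches you cannot align confidently.

For future sessions, send the tracker a marker with the trial number at every cue, target and feedback onset.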